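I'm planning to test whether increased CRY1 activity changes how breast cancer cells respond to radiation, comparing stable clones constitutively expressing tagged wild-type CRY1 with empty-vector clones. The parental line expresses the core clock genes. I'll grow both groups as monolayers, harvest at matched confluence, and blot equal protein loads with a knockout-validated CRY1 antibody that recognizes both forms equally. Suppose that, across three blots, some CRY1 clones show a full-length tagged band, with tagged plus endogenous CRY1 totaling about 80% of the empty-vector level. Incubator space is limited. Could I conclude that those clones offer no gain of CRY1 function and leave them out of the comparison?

The measurement itself looks sound. The antibody is validated and sees both forms equally, confluence is matched, and the tagged protein is full length. Three blots may not distinguish 80% from 100%, but I can accept that these clones have no large excess of CRY1 at harvest. The question is whether that means no extra activity.

My construct does more than add protein. CRY1 represses CLOCK–BMAL1, which drives the endogenous CRY1 gene, so a functional transgene should push endogenous CRY1 down. The parental line expresses the core clock genes, so that feedback may well operate. A total near or below control, with part of it now tagged, is therefore compatible with a transgene that is working.

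The constitutive promoter also changes when CRY1 is present. If the control cells cycle, their CRY1 passes through a trough that releases repression. A lysate from unsynchronized cells averages over those phases, while a recent medium change could partly synchronize them and leave me sampling near a peak. A clone holding steadily at 80% of that value could have considerably more CRY1 than controls during the trough, and so repress its targets continuously. I do not know that this line cycles, since expressing clock genes does not guarantee it, but these blots cannot exclude it. The tag could also alter turnover, nuclear entry or partner binding, so equal antibody signal need not mean equal repression.

I cannot conclude that these clones lack a gain of function, and dropping them risks discarding the ones in which the transgene is most effectively engaging the feedback loop. I will keep them, freezing stocks to spare incubator space, and choose clones for irradiation by whether CLOCK–BMAL1 targets such as DBP and NR1D1 stay repressed relative to empty-vector cells across a day after synchronization.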